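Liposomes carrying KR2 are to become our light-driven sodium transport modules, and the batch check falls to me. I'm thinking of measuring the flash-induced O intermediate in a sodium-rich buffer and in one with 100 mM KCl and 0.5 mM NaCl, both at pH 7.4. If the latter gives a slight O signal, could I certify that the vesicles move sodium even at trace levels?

I might be crediting sodium with an effect of KCl. Detergent-solubilised KR2, at pH 7.2 in 1 mM sodium, has next to no visible O, but gains a small signal with 110 mM KCl. Results aren't uniform across labs, and the effect isn't established in membranes, so I'll check our vesicles directly. That means comparing them with a set made without potassium, keeping 0.5 mM NaCl and pH 7.4. Whatever O does, it can't tell me what crosses the membrane. I'll make a transport assay the basis for signing off each batch.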